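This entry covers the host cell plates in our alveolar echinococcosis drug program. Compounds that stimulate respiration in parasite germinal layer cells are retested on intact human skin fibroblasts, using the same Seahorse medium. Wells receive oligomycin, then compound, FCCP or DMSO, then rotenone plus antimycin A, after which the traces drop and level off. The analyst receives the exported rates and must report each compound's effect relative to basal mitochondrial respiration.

1. Confirm the final drop, because subtraction requires effective inhibitors. Intact Echinococcus multilocularis germinal layer cells reportedly can lack this response, leaving their mitochondrial share unknown. These fibroblasts reach a lower plateau, so proceed normally.
2. Subtract each well's plateau from its earlier rates, because it estimates non-mitochondrial oxygen use.
3. Divide the corrected rate after compound by the corrected baseline to allow for differences in cell loading, then compare with DMSO and FCCP.
4. Check for reduced TMRE fluorescence before reporting uncoupling, because increased oxygen use alone does not establish depolarization.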